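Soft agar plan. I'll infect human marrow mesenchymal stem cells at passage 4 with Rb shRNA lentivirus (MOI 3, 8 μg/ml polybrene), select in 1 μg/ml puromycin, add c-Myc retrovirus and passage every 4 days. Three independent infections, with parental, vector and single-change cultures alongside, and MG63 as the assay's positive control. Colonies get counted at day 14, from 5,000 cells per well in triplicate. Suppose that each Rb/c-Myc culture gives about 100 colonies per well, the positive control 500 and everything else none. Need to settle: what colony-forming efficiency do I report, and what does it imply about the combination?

Colony-forming efficiency is the number of colonies divided by the number of cells plated. For Rb/c-Myc cultures this is 100/5,000, or 2%, compared with 500/5,000, or 10%, for MG63.

One concern is that mesenchymal cells aggregate readily, and clumps can be scored as colonies. That would require about 100 clumps in every double-modified well and none in any parental, vector or single-change well, which is unlikely with identical handling. A rare insertional or spontaneous event could also produce a clone that expands during passaging, but similar efficiencies in three independent infections argue strongly against a chance clone.

The c-Myc step has no stated selection, so some plated cells may lack it. This could make 2% an underestimate for cells carrying both changes, but it remains the correct efficiency for the culture. It would undermine the comparison only if the Myc-only cultures were barely transduced, and there is little reason to expect that with the same virus.

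The result to report is a colony-forming efficiency of about 2% at day 14, one fifth that of MG63, given as the mean and spread of the three infections. The other cultures should be reported as having no colonies detected, meaning fewer than one per 5,000 cells plated, or below 0.02% per well. Rb knockdown and c-Myc overexpression therefore cooperate to confer anchorage-independent growth that neither confers alone under these conditions. This is evidence of transformation in vitro, while tumorigenicity would need to be shown in vivo.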